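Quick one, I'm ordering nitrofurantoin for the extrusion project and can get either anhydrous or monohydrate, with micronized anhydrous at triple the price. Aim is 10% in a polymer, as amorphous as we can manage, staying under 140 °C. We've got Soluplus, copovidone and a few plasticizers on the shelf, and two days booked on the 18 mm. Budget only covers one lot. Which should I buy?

Buy the micronized anhydrous. Nitrofurantoin melts with decomposition around 270 °C, so below 140 °C it has to dissolve into the polymer, and fine particles give you the best chance in two days. The monohydrate releases water and can simply become anhydrous crystals in the barrel. Ordinary anhydrous is the better buy only if you can micronize it yourself.

Ask for the particle size certificate, aiming for a D90 around 10 µm. Even then, 10% may exceed what the polymer can dissolve, so I would plan it this way:

- Beforehand, hold 5% and 10% blends with each polymer at 135 °C on a polarized hot stage and see which lose their crystals.
- On day one, run the best blend at roughly 0.3 to 0.5 kg/h and 100 to 150 rpm, with the barrel at 125 to 130 °C. Copovidone will probably need about 10% plasticizer, while Soluplus needs less. Watch the melt temperature, since shear can push it past 140 °C.
- On day two, add kneading or slow the feed if crystals remain. If that makes little difference, drop to 5%.

Sieve the drug with some polymer before blending, because agglomerates undo the benefit of micronizing.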